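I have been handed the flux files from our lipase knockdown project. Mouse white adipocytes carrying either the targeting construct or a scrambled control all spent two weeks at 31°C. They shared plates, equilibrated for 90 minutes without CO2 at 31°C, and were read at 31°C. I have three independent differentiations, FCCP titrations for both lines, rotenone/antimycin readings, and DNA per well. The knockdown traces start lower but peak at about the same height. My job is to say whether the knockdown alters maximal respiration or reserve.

Matching peaks in cool-grown fat cells make me pause, so I should recall when they mislead. The trouble comes when adipocytes adapted to 31°C are warmed to 37°C for comparison with warm-grown controls. Their basal increase survives, but their higher maximum can vanish, giving the impression of spent reserve.

These cells were never warmed. Both lines lived, equilibrated and were measured at 31°C, and the construct is what distinguishes them. I can use the standard analysis on the files I have.

1. I will inspect the traces for failed injections and check that the FCCP dose lies on the plateau of each line's titration.
2. For every well, I will subtract the rotenone/antimycin rate from the last baseline reading to get basal respiration.
3. Taking that same background from the highest FCCP reading will give me maximal respiration.
4. I will calculate reserve as maximal minus basal, then divide all three values by the well's DNA, because two weeks is long enough for cell numbers to diverge.
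5. I will average the wells for each line within each differentiation, since the differentiations are my independent replicates.
6. Finally, I will compare knockdown with scrambled control, paired by differentiation, and give each difference with its confidence interval.

If the corrected numbers follow the raw traces, I will write that the knockdown lowers basal respiration with no detectable change in the maximum at 31°C. That would leave more reserve, which I can report if its own comparison supports it. With three replicates, I should also say how large a change in the maximum the interval still allows. This question needs no extra plate at another temperature, so I will start on the calculations.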